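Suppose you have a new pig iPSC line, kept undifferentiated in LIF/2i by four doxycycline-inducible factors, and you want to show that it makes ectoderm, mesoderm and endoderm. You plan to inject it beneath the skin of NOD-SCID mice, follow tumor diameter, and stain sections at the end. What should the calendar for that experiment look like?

Most of you would stop doxycycline early and wait months. But tumors from dependent pig cells can dwindle within days of losing the drug, even after seven weeks on it. A ten-millimeter lump can be five a week later. We have only anecdotal experience of one line here, so let your calipers tell you about yours. Grow the tumors on doxycycline for about seven weeks, take it away, and measure every day. If they hold up, you can wait. If they're getting smaller, harvest by about day seven.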